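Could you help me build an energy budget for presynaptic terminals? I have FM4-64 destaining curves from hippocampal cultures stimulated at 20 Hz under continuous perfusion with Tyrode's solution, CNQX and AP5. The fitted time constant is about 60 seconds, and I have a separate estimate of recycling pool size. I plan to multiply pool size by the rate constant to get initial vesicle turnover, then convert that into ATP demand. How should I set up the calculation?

Secure the rate first, because your ATP estimate inherits any error in it. Perfusion does not ensure that FM4-64 leaves a fused vesicle before retrieval. If only half escapes, your budget will be about half what it should be. With good clearance, expect a time constant around 30 seconds at room temperature, though that is no basis for rescaling your data.

Record new curves with about 1 mM Advasep-7 or Captisol added to your present solution. This β-cyclodextrin scavenger must keep flowing from the wash through the entire train, capturing dye as fusion exposes it.

Reports on its benefit disagree, so use sister coverslips to compare FM4-64 with and without scavenger against fast-dissociating FM2-10 with scavenger. Proceed once FM2-10 is no faster than scavenged FM4-64, and otherwise improve clearance.

Subtract the signal left after a final 100 seconds at 20 Hz, normalize to baseline, and compute k = −(dF/dt)/F in 20-second windows. Then multiply the early k by pool size and ATP cost per vesicle cycle. This estimates the cost of cycling that is limited mainly by reserve recruitment.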